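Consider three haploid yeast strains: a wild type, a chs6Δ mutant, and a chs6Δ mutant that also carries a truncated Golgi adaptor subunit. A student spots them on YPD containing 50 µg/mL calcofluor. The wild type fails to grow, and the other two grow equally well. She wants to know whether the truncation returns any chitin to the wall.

As a rough model, let inhibition occur when chitin content C exceeds a threshold T. T falls as the dose rises, and other cellular defects can lower it too.

Her plate shows only that C < T for both mutants, which allows their chitin to differ. She can now lower T or raise C.

Using 100 µg/mL on YPD lowers T. However, a fragile trafficking mutant may then cross its threshold with C unchanged, so inhibition becomes ambiguous.

Synthetic complete medium reportedly raises C, which could carry a partial suppressor past T at the original dose. She should therefore use that medium with 50 µg/mL calcofluor, first adding potassium phosphate, pH 7.0, to 70 mM to keep the dye dissolved. She should compare tenfold dilutions with dye-free plates after two and three days at 30°C.

Because evidence is limited and T depends on background, she should choose the lowest dose that separates weakly restored chs6Δ apl6Δ from chs6Δ while sparing unrestored chs6Δ apl1Δ. Finally, growth reports C only indirectly, so a chitin assay must confirm the increase.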